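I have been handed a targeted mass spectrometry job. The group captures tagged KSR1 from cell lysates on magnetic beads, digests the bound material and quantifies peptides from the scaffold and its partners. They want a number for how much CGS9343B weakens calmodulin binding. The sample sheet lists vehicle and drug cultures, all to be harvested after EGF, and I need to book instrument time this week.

An affinity purification can preserve differences that arose in the living cell, even after hours on beads. My peak areas may therefore reflect what EGF did as much as what the drug did. EGF quickly drives calmodulin off KSR1, while CGS9343B prevents its departure and leaves the resting complex alone. The proposed comparison could show enrichment with an antagonist, and I would have no baseline to explain it.

I will first settle the capture conditions by lysing and washing in either 1 mM calcium or 1 mM EGTA. The interaction needs calcium, and no instrument can measure a partner that I have washed away.

Next comes the part I cannot skip, which is a drug-free series at 0, 1, 5 and 10 minutes of EGF. That gives me the direction of the change and a harvest time when it has finished. I will then book at least twelve samples, covering resting and stimulated cells under both treatments in three independent experiments.

For each sample, I will divide the calmodulin peptide signal by the KSR1 peptide signal and set resting vehicle to 1. Then I will subtract the resting ratio from the stimulated ratio within each treatment. Total release comes out near −1, and total protection near 0. A shift in the resting ratio would be a separate drug effect.

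Because pretreatment is long, I need viability counts and input protein levels. MEK and ERK peptides will tell me whether other resting contacts have changed. I also want a receptor phosphorylation blot, since cells that never register EGF could keep their complex too. For function, I will request membrane and cytoplasmic fractions, because ERK activation can fail at the membrane while persisting elsewhere.

None of this would prove direct stabilization. The precedent is only one compound in one overexpressing line, so a broader claim needs a chemically unrelated antagonist and native KSR1 levels.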